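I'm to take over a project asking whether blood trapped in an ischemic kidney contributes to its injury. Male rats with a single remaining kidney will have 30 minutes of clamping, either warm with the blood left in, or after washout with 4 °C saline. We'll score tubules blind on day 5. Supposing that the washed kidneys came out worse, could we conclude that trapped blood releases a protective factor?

This design treats taking something away as if nothing were put in its place. Whenever a substitute is assumed to be inert, any harm that it does gets counted as a benefit of the thing removed.

Our substitute is saline, and it arrives with cold and a vessel incision. Unbuffered salt around cells whose sodium pumps are stalling probably promotes swelling. The comparison would then lean in favour of blood, and we might spend a year hunting a factor that doesn't exist.

I could conclude only that the whole flushing procedure was worse. That wouldn't be surprising: a warm 30-minute clamp is mild and largely healed by day 5, whereas cold saline can intensify the damage and keep it going. Nor would a milder chill provide a neutral washout, since saline is similarly injurious at 4 and 15 °C. Preservation solution does less damage, least of all at 4 °C.

The literature isn't unanimous, so I need to check this here. I'll add a washout with histidine-tryptophan-ketoglutarate at 4 °C, an incision-and-repair group without flushing, and shams, keeping all clamps at 30 minutes. If the two blood-free groups differ in creatinine and day 3–5 necrosis, I'll know that the replacement fluid matters.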